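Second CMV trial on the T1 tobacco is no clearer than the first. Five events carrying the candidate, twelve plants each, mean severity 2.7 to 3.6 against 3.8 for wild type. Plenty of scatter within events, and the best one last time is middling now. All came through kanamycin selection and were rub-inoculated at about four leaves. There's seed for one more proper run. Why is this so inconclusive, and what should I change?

Most likely any effect is modest and is being buried by variation between plants. Kanamycin survivors are a mix of hemizygotes and homozygotes with differing expression, and rub inoculation adds scatter, so twelve plants can easily reshuffle the ranking. Also, if wild type skipped selection, the apparent benefit could come from different handling.

For the last run I would change these things:

- Sow without kanamycin and genotype by copy number qPCR, using null siblings as controls. About 60 seedlings per single locus event gives 15 homozygotes and 15 nulls. If space is tight, keep the three best expressers.
- Titrate the inoculum on wild type first and use the weakest dose that infects about 90%, since a heavy dose can swamp partial resistance. Use one batch, one operator and size matched plants in randomised blocks.
- Score blind every two or three days for three weeks, and run ELISA on the same upper leaf position at about 7 and 14 days. CMV symptoms fluctuate, so a single grade is unreliable.
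- Score mosaic, leaf distortion and stunting separately. A gene can ease one symptom while another persists and keeps the overall severity high. That may not apply to CMV in tobacco, so check whether any of the scores falls with virus level.

Compare carriers with nulls across events, allowing for block. Keep some homozygotes uninoculated and self them, so T2 seed is your fallback. If well expressing homozygotes match their nulls in each symptom and in virus level, the candidate probably gives no useful resistance to this isolate.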